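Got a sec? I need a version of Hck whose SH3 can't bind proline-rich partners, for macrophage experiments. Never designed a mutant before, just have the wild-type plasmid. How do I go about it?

Change the first of the two adjacent tryptophans in the SH3 binding surface to alanine. This standard mutant is usually called W93A in human p59 Hck, equivalent to W118 in chicken Src. Numbering varies with isoform and species, so locate it by aligning your own insert.

Use a Q5 mutagenesis kit, with primers designed in NEBaseChanger. Amplify about 10 ng of plasmid for 25 cycles, treat with the kit's enzyme mix, transform, and send three minipreps for whole-plasmid sequencing. Allow a week or two, or pay a synthesis company to make it. Keep any tag off the N terminus, which needs its lipid modifications.

The catch is that the SH3 domain also holds Hck inactive by binding its own linker, so expect the mutant to be more active. To separate lost partner binding from extra activity, compare wild type, the mutant and an activated control with intact SH3 (the inhibitory tail tyrosine changed to phenylalanine). Kinase-dead versions help if the result is ambiguous.

Test first in 293T cells, blotting for total Hck and activation-loop phosphorylation, and confirming lost binding to a partner such as HIV Nef or WASP. Then use lentivirus for the macrophages, which transfect poorly, matching expression across constructs and ideally removing endogenous Hck.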